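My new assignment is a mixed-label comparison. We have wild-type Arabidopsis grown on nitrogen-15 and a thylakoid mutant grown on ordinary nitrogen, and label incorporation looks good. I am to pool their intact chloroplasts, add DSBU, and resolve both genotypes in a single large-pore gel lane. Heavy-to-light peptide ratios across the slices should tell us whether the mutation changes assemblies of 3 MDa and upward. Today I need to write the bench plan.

Pooling will even out handling differences, but I only get ratios for material that enters the gel. My habit would be digitonin. However, these organelles will already be cross-linked, which makes them hard to dissolve even with plenty of it. Switching to dodecyl maltoside would give me mostly things below 2 MDa. With DSBU fastening the partners together, I can afford SDS.

So I will give the pool 1 mM DSBU for two hours at room temperature, bring it to 1% SDS, wait 20 minutes, and clear it at 20,000 × g for two minutes. Each lane gets 20 µg chlorophyll equivalent. SDS provides the charge, so Coomassie stays out of the sample, and 0.1% SDS takes its place at the cathode.

This is not widely validated, so before spending labeled material I will compare detergents on spare chloroplasts, counting cross-links and summing iBAQ in the upper slices. I also need an SDS control with no cross-linker. Any sizes I report will be apparent, since native markers may mislead here.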